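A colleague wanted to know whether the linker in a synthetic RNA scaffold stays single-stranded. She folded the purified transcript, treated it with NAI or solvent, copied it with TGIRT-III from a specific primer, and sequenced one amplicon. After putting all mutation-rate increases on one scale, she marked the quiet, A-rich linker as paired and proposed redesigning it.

The redesign is premature. With NAI and TGIRT-III, adenine can show the smallest mutation increase of any base, despite its strong response in other SHAPE protocols. An open linker could therefore look just like this, and deep amplicon coverage would not remove the bias. Support for this pattern is limited, so she should probe an RNA of known structure under identical conditions and compare treated-minus-control rates at accessible, unpaired positions, base by base. If adenines lag there too, the linker's low signal alone is no evidence that it pairs.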